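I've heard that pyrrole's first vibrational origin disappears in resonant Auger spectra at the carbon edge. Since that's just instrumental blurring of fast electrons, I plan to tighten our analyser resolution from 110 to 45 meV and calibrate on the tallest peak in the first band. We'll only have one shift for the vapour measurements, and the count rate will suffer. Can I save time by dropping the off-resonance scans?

Keep those scans, because the origin can be unidentifiable even at 45 meV. Blurring may contribute, but nuclear motion in the core-excited state probably redistributes the intensity, so the tallest peak is an unsafe guide. Measure several eV below resonance and on it with unchanged settings, then compare the unshifted binding energy traces. Loss only on resonance indicates real reshaping. Use the origin if you can still assign it. If you can't, test the 9.2 eV peak of the less affected second band, and calibrate there provided it stays measurable and stays put.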